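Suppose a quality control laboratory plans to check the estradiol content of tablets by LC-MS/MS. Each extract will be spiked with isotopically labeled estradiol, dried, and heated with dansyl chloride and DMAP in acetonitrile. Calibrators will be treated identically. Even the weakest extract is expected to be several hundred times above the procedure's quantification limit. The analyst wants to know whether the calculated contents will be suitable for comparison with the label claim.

**1. When does the choice of base harm an estradiol assay?**

It does harm when signal is scarce. Using DMAP in place of carbonate buffer lowers the response by roughly a third with dansyl chloride and by more than half with pyridine-3-sulfonyl chloride. At unchanged noise, half the signal means twice the quantification limit. A trace assay that must avoid inorganic salts should therefore use quinuclidine in acetonitrile, which performs about as well as the buffer.

**2. Will the smaller peaks bias these tablet results?**

They will not. The labeled estradiol goes through the reaction with the analyte, so both peaks shrink by the same factor and their ratio is preserved. An internal standard cannot give back sensitivity, but extracts hundreds of times above the limit have plenty to spare.

**3. What should the analyst do?**

The analyst should keep DMAP, divide each estradiol peak area by its internal standard area, and read the concentration from the calibration line. After allowing for dilution, the contents can be compared directly with the label claim.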